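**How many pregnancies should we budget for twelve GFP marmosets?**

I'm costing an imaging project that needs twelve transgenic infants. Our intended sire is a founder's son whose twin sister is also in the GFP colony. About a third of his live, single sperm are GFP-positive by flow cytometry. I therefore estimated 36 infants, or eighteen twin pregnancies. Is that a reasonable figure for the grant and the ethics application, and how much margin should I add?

**Accepted answer**

Confirm the sire first, because he might give you none. Marmoset twins exchange blood stem cells, and a carrier's non-transgenic brother can have that much sperm fluorescence without detectable transgene in his sperm DNA. Evidence on this is sparse, so test him directly.

Run PCR on his sperm with positive and negative controls. Also test skin fibroblasts that have been cultured, frozen, thawed and recultured for at least five days, including a host-gene control. Blood and untreated skin can reflect his sister's genotype. To verify blood-cell depletion, check that identically treated cultures from females with male littermates lack SRY. Resolve ambiguous results using purified sperm.

If both tissues are negative, find another sire. If both are positive, expect transmission of 1 − 0.5^n for n inherited, unlinked, hemizygous insertions. One insertion means about 24 infants, or twelve twin pregnancies, on average. The flow percentage never enters the calculation.

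Then add margin for chance, losses and carriers that don't express GFP in the tissue you image. Budget for the same fibroblast genotyping in the infants.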